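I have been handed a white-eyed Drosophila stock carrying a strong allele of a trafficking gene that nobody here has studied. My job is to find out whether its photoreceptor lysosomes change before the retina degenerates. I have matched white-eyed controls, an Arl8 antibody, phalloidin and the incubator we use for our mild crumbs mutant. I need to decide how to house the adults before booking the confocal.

Lighting is my main decision. Our white-eyed crumbs flies show larger, brighter Arl8 compartments under 12-hour days at 2,100–2,500 lux with dark nights, and their retinas stay intact for ten days. That phenotype needs light, and even controls form their normal Arl8 rows reliably only with bright days. Simply dimming the lamps for safety could therefore hide a change.

I cannot assume my new mutant tolerates those settings, though. Some mutants degenerate within ten days at 1,200–2,000 lux despite dark nights, while some show other endolysosomal defects in room light.

I will pilot roughly 500, 1,200 and 2,300 lux, measured at the vials, with 12-hour nights, carotenoid-containing food and a temperature of 25°C. I will dissect both genotypes on days two, five and ten, about six hours after lights-on. In controls, I will look for Arl8 rows near the rhabdomere bases. In mutants, I will check the rhabdomeres with phalloidin, shortening or dimming exposure if they deteriorate. Only intact retinas will count toward my comparison of spot size and intensity.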